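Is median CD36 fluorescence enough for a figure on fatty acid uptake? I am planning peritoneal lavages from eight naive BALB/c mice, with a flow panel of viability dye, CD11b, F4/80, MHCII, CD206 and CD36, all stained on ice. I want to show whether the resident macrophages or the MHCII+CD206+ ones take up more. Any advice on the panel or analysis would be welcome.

Measure uptake with the fluorescent fatty acid BODIPY C16, and build your figure from that. In naive mouse peritoneum, CD36 ranks your two subsets backwards. The F4/80-high residents have more of it on their surface, but the MHCII+CD206+ cells take up more dye ex vivo. You don't need a pilot to confirm this before switching.

Wash a million cells from each mouse in pre-warmed RPMI, and resuspend them in 200 µl RPMI with 0.5 mM BSA and 5 µM BODIPY C16. After 20 minutes at 37 °C, wash twice with cold PBS containing 2% FBS and 2 mM BSA. Add your viability dye and subset antibodies, avoiding FITC because it shares the dye's channel, and run the samples as soon as staining is finished.

Take a matching tube through the procedure without BODIPY C16, so that you can subtract background separately for each gate. Call the result fatty acid uptake, since attributing it to CD36 would take blockade or deletion. Plot the two corrected values from each mouse as a pair, and rank the subsets on those.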